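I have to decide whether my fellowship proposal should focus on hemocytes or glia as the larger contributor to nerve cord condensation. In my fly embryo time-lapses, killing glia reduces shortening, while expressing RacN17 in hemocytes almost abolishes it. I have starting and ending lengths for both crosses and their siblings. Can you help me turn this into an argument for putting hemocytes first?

Hold off on the ranking until both cell types have been removed. RacN17 leaves living hemocytes in the head, laying down collagen IV in the wrong place. Gut herniation and cord distortion follow, with a stronger arrest than hemocyte loss produces, which tilts your comparison toward hemocytes.

Repeat that arm with serpent mutants that form no hemocytes, and confirm that none remain anywhere. For each cell type, calculate the fraction of sibling shortening lost, then rank them. Too little is known about the size of the inflation to predict whether your order will survive.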